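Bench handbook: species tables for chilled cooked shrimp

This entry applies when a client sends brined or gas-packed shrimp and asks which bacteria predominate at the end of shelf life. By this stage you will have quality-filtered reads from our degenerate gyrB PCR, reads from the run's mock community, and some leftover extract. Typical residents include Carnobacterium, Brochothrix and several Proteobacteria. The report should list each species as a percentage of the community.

In many food Firmicutes, most reads from a broad gyrB PCR, often 60–95%, actually come from the related gene parE.

1. Build a labelled, amplicon-length reference of both genes, using several genomes per species. Reads of parE need something to match.
2. Search both genes at once, with thresholds drawn from within- and between-species distances. A blanket 98% can exclude genuine strains.
3. Add each species' gyrB and parE counts, divide by the sample total for both genes, and multiply by 100. This step matters most, because omitting parE removes the bulk of Carnobacterium and Brochothrix reads while sparing Proteobacteria.
4. Leave the sums unhalved. Yielding two products does not generally inflate these species.
5. Compare parE / (gyrB + parE) between samples. It is fairly stable within a species, so jumps suggest few reads or misidentification.
6. Tally lineages one gene at a time, or a single strain may appear twice.
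7. Verify against the mock and run 16S on some extracts. The percentages are only semiquantitative, Brochothrix can stay badly undercounted, and unfamiliar genera may go undetected.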